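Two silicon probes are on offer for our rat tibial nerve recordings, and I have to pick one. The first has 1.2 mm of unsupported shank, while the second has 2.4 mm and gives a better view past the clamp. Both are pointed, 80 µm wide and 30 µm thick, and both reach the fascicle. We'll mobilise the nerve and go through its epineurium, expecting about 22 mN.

With the standard pinned-tip formula, even the longer one bears 106 mN. But what does the pinning? Only a slippery cylinder that we've just loosened. A strut whose end slides away keeps about an eighth of its strength, so the longer probe might bow at 13 mN, before it ever punctures. Sliding or rolling is the likely reason that similar margins fail on dorsal root ganglia. I can only suspect it in this nerve, but a better view isn't worth broken probes.

I should judge both as fixed-free, K = 2, sharp points notwithstanding, and count as margin only what remains afterwards. The longer fails that test. Halving the length quadruples the load to 52 mN, over twice what I need. I'll choose the 1.2 mm probe and check it on fresh nerve at our surgical angle, filming for slip and watching for the sharp force drop of puncture.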